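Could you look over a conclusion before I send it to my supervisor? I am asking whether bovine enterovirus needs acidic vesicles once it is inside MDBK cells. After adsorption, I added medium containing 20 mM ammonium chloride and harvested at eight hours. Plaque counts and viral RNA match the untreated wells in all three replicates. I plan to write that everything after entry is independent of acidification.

That sentence could dismiss a requirement you have not properly tested. Ammonium chloride present throughout can leave yield normal, although the same dose first added during exponential growth sharply reduces titer, RNA and new capsids. Your replicates all share one schedule, so their agreement cannot reveal this.

1. Sample a synchronized infection hourly to find the exponential rise.
2. Most importantly, start the drug in separate wells after adsorption, before the rise, at its midpoint, at its end and on the plateau. Keep additions around the rise no more than an hour apart.
3. Give controls identical medium changes, collect a spare well at each addition, and harvest the rest together.
4. Plot log10(treated/control) for titer and RNA against start time.

A dip marks a drug-sensitive window. Before attributing it to pH, repeat with bafilomycin, measure vesicle pH and check viral protein synthesis. Nobody knows how common this reversal is, so your conclusion may survive. Keep it only if every addition is harmless while the vesicles are demonstrably neutralized.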